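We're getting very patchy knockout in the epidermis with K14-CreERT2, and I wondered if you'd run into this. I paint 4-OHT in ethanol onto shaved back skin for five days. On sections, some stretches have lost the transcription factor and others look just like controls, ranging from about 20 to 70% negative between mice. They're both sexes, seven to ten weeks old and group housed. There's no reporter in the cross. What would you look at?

My first suspect is uneven delivery, since ethanol runs off and cage mates groom it away. Clip two days ahead, spread about 1 mg of fully dissolved, fresh 4-OHT in 100 to 200 µl over a marked area daily, and keep mice apart until dry. House controls separately.

Next is hair cycle, because your ages span telogen and, in some mice, anagen. Start at seven to eight weeks on pink skin, skip wounded males, and compare the sexes.

To separate poor recombination from lingering protein, compare deletion by qPCR on separated epidermis with staining, one and three weeks after dosing. Positive stretches expanding over time suggest knockout cells are being outcompeted, so harvest earlier.

If it stays patchy, try intraperitoneal tamoxifen at 75 mg/kg for five days, or flox/null mice.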